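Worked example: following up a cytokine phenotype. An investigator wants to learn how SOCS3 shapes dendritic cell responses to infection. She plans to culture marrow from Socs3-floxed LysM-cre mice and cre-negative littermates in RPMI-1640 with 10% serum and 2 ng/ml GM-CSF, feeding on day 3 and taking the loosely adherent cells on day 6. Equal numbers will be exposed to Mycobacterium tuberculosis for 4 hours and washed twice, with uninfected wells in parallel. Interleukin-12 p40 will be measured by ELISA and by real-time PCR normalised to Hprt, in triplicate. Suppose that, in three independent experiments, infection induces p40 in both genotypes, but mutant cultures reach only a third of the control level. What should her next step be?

I'll start with the cells that make the p40. GM-CSF cultures yield dendritic cells, macrophages and some granulocytes, and taking the loosely adherent fraction leaves many, but not all, macrophages behind. Could the remainder explain the difference? If mutant dendritic cells were normal and simply diluted by poor producers, their share would have to fall to about a third of the control share. That is a large shift for littermate marrow grown and harvested identically. Alternatively, macrophages would have to supply at least two thirds of the control p40 and lose nearly all of it, although dendritic cells are strong producers. LysM-cre is also active in the monocyte-derived cells that make up much of these cultures. I think contamination is more likely to alter the size of the effect than to create it.

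Next come infection and washing, where loose cells can be lost. A threefold loss confined to mutant wells would lower secreted protein, but it would not similarly lower message normalised to Hprt. Taking both assays to show the reduction, I can dismiss that, along with retention or consumption of the protein. The defect seems to lie at or before transcript accumulation.

What would lower the transcript? SOCS3 restrains signalling through gp130. Without it, the IL-6 induced by infection produces prolonged STAT3 activation and acts more like IL-10, suppressing p40. Losing an inhibitor can therefore quite reasonably reduce a cytokine response.

I would accept the phenotype and test that mechanism next. She should infect both genotypes with an IL-6-neutralising antibody or an isotype control, then measure p40 and a phospho-STAT3 time course. Staining the harvest for CD11c and MHC class II and confirming Socs3 deletion can accompany that experiment. I expect prolonged STAT3 phosphorylation in the mutants and substantial recovery of p40 when IL-6 is blocked.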